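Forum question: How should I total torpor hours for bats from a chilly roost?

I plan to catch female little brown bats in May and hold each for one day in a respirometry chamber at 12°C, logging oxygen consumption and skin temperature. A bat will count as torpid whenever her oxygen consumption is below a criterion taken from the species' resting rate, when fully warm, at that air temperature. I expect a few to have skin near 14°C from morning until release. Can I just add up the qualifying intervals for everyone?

Best answer: Most people would start by summing the intervals that meet the oxygen criterion, and that is the right thing to do here.

Your all-day cold bats do resemble a troublesome case. Among wild female little brown bats at a cool site, some have low skin temperatures for days, or right up to the evening flight. If torpor is defined as a drop below the bat's own most common reading, or below her reading at departure, that reference is itself cold. The cutoff falls with it, and cold hours get counted as normal.

That failure needs a cutoff drawn from the animal's own temperature trace. You are scoring metabolic rate against a criterion fixed beforehand. A female who spends the entire session at 14°C cannot shift that criterion, and her low oxygen consumption will count for as long as it lasts.

Mark each interval below your criterion, multiply the count by the interval length, and report hours per bat alongside the session length. Include the coldest females and analyze them like the rest.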